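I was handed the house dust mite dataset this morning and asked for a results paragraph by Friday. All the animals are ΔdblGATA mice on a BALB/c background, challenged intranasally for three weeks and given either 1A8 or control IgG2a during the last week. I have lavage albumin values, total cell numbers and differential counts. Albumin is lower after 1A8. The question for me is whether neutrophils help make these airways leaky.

With an allergen in the lung, I would normally worry that 1A8 had also removed eosinophils, since they can display Ly6G during type 2 inflammation. These are ΔdblGATA mice, however, so neither group had eosinophils to begin with. Their loss cannot account for the albumin difference, and anti-CCR3 would add nothing.

I will therefore take the ordinary route. I'll calculate absolute neutrophil numbers from the differentials, confirm that they dropped, and compare albumin between groups. If both differences hold, I'll report support for a neutrophil contribution to leakage in this strain.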